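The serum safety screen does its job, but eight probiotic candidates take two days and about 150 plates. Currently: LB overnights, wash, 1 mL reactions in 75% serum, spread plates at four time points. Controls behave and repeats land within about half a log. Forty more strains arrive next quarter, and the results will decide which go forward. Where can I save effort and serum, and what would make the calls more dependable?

For E. coli and relatives, grow candidates and controls in M9 with 0.4% glucose as well as LB, and judge on the higher survival. Some strains killed after LB multiply in serum after minimal medium, which may better reflect the gut.

Move to 100 µL reactions in 96-well plates, still at 75% serum, and replace spreading with spot plating. Even with both media, that cuts serum fivefold and plates severalfold.

- Dilute with a multichannel and spot 10 µL in triplicate on well-dried square plates. Start near 10^6 CFU/mL so that a three-log kill remains measurable.
- Screen at 0, 1 and 3 hours, keeping the late point to catch regrowth.
- Reserve one serum lot in single-use aliquots, about 50 mL for three independent runs in both media with heated controls, and include sensitive and resistant strains on every plate.
- Set the cutoff beforehand and retest anything within half a log of it.
- Confirm finalists with mid-log cells and a second pool, since overnights can behave differently. If the media disagree, test uncultured faecal cells from monocolonised mice where feasible.

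First, run your current eight in both formats to check that the calls agree, then recheck them from M9.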